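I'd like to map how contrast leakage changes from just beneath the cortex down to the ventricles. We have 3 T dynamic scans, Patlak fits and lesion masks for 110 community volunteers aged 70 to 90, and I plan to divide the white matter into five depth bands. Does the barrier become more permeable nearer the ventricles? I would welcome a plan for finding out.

The natural first move is to plot slope against band and read a rise as increasing permeability. But the slope also scales with vessel surface, and in general elderly populations at 3 T, plasma volume (vp, your intercept) rises towards the ventricles along with it. Regional findings are not uniform across labs, so begin by plotting both profiles for your cohort.

Keep lesions and normal-appearing tissue separate, and compare them only within a band. For the depth trend, model slope on band with participant as a random effect. Add each band's vp, leaving the participant effect in place, and see how much the innermost-to-outermost difference changes. A sizeable change means that the gradient you report depends on adjustment.

A flattened profile would not exclude leakier deep vessels, nor would a persistent gradient prove them. Surface per unit of plasma falls as vessels widen, so your permeability question needs its own surface measurement.

Publish the vp profile with the raw and adjusted gradients, and title the map "Leakage per tissue volume by depth."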